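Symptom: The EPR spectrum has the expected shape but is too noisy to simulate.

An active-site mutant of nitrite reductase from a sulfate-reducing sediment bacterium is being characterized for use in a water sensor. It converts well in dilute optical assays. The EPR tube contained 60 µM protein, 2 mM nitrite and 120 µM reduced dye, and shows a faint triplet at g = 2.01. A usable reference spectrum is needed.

Cause: Such spectra arise when the heme nitrosyl sheds NO after the electron supply has run low. The optical assay conceals this because abundant reductant keeps rebuilding the complex. With two equivalents, decay competes with formation, so waiting alone will not fill the sites.

Remedy: Provide free NO so that rebinding outweighs loss. Remake the mixture anaerobically at pH 7 and allow 30 minutes for reduction. Then bring it to 1.8 mM diethylamine NONOate, about 30 equivalents, using an oxygen-free 20 mM stock at pH 11 or higher. Seal it for another hour and freeze without admitting air. Keep that hour, since mutants may convert only as fast as their proximal ligand lets go. The signal can grow two- to threefold.

Verification: Freeze a companion tube just before the addition. The treated sample should be stronger with nearly the same shape. These conditions rest on few proteins, so rehearse the ratios with 10 µM enzyme in a capped 1 mm cuvette and find when the heme bands stop changing. Dye oxidation is a poor guide because it also reflects turnover.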